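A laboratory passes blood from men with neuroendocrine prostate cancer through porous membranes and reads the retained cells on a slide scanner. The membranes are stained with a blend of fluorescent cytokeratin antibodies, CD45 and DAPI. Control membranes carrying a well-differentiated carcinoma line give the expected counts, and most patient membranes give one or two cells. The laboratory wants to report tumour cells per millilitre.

Dividing these counts by volume could understate the burden about tenfold, because the scanner records only sufficiently bright cells.

Suppose a cell binds N primary antibodies, each contributing fluorescence b. It is counted when N × b exceeds T, the required margin above background. Keratin-rich controls pass easily. Neuroendocrine cells may offer few sites, and adding clones cannot raise N beyond what the available protein allows.

The remaining lever is fluorescence per site. If each unlabelled primary recruits m secondaries of brightness s, the signal becomes N × m × s. Therefore, apply unlabelled mouse IgG1 cytokeratin antibodies, wash, and add Alexa Fluor 488 anti-mouse IgG1.

Leukocyte background must stay low for this to help. It follows that the secondary must be subclass-specific and the CD45 antibody must belong to another subclass, as IgG2a clone 5B1 does.

When N is zero, nothing is amplified, and cells that cross the filter remain lost. This argument does not predict actual recovery on membranes, so measure 100 × detected / spiked using a weakly expressing line.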